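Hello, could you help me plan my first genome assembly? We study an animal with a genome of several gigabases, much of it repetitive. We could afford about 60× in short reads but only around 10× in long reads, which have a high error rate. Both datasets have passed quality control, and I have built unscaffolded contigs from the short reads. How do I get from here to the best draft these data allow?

Contigs like yours form when short reads are joined until a repeat or error interrupts them. Unique regions emerge at a common depth, repeat copies pile into unusually deep contigs, and errors leave shallow scraps. DBG2OLC, which I suggest using, connects long reads through these contigs, so including them all can yield a smaller, choppier draft.

First graph depth against length and see where your long contigs settle. Keep those from half to 1.5 times that depth and over roughly 300 bp. Don't be alarmed if only a small minority pass, holding little over half the bases. Your long reads can fill in what you removed. If the animal is heterozygous or has single-copy sex chromosomes, also try admitting shallower contigs.

Use long reads of at least 1 kb, beginning with `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1`. This advice rests on limited evidence, so rerun unfiltered with `LD 0` and compare N50 and total length. Keep the chosen contigs for consensus, polish with short reads, and inspect BUSCO and read mapping before trusting the result.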